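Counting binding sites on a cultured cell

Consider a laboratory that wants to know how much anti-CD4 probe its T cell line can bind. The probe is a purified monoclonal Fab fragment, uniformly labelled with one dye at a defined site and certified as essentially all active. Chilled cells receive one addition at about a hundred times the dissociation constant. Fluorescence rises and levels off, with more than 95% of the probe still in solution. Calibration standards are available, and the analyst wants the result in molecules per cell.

A plateau measures capacity only if usable reagent remains in excess. This condition can fail with antibody-coated nanobeads, whose loading may stop at about half of capacity while most beads are free. A plausible reason is that particles differ in antibody number and orientation, so the effective minority is exhausted. Such cells need repeated exposure to fresh beads until their load is constant.

The Fab, however, is a uniform, active molecule. What remains in solution binds as well as what has attached, so the excess is real and one incubation is enough. The standard procedure applies.

1. Incubate equal numbers of cells with the probe at 4°C, protected from light, and sample at intervals extending well into the plateau. The cold limits internalisation.
2. Prepare matching samples blocked with excess unlabelled antibody to the same epitope. These measure nonspecific binding and autofluorescence.
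3. Wash quickly in cold buffer and read live, single cells promptly, because a monovalent fragment can dissociate once free probe is removed.
4. Convert fluorescence to molecules per cell using standards appropriate to the conjugate, read at the same instrument settings. Subtract the blocked values.
5. Fit b(t) = A(1 − exp(−kt)), where b(t) is specific binding at time t, A is the plateau and k is the observed rate constant. Check that the residuals show no trend.
6. Calculate occupancy as L/(L + Kd), where L is the free probe concentration and Kd is the dissociation constant. At a hundred times Kd, occupancy is about 99%, so the correction is negligible.
7. Report A as the number of accessible binding sites per cell, with its variation across independent cultures.

Exchanging the liquid for new probe would restore almost exactly the concentration already present, so it would add handling without appreciably raising the count.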